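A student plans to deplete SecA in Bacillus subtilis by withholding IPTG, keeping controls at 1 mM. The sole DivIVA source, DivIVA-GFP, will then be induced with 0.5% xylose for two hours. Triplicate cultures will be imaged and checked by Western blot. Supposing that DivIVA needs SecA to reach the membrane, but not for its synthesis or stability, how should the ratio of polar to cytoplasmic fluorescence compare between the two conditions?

The ratio reports how DivIVA-GFP is partitioned, so the question is whether anything besides targeting shifts it between conditions. SecA depletion slows growth and impairs membrane protein insertion, which could alter xylose uptake and the amount of fusion accumulated. A uniform brightness change cancels in the ratio, although additive background does not. Expression would have to fall close to autofluorescence to mimic lost targeting, which is unlikely given unaffected synthesis and stability. The Western blot would reveal such a fall, as well as any free GFP that could raise the cytoplasmic signal.

The tag might also make DivIVA unusually dependent on SecA. However, the same fusion is present in both conditions, DivIVA-GFP normally localizes well to poles and septa, and its membrane-binding region is at the N-terminus, away from the tag. The SecA requirement is also stipulated here, so the tag would have to bypass it to change the prediction, and there is no evident way for it to do so.

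The background-subtracted polar to cytoplasmic ratio should therefore be clearly lower without IPTG. Controls should show bright poles and septa, while depleted cells should show more diffuse fluorescence, with comparable full-length protein on the blot. The ratio should approach roughly one, with residual SecA leaving some polar enrichment.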